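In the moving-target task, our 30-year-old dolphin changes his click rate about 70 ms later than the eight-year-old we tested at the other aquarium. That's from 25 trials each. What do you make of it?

It could be a real difference between these two dolphins, but you can't attribute it to age with one animal of each age at different sites. I'd check these in order:

1. The setups may differ. Clock offsets, trigger delays or a gentler target start could each contribute tens of milliseconds. So could a slacker pull line if you time from a target accelerometer, which can register tightening and rotation before the echo changes. Measure movement onset from the target echoes in the click recording, if you have them, using the point where range stops falling and starts rising at both sites. Otherwise, record a sharp tap on both systems at each site, though that only checks synchronisation.
2. The animals may click at different rates. Slower clicking delays both his detection of the movement and your detection of his response. That matters at intervals of 40 ms but hardly at all in a buzz, so compare trials with similar starting intervals and ranges.
3. The estimate may be fragile. Score both datasets blind with one onset rule, plot all the trials, and bootstrap the difference in medians. A few slow trials suggest attention lapses, whereas a uniform shift suggests equipment or a consistently slower response.
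4. He may hear the echoes less well, since high-frequency loss is common in older males. Unusually low click frequencies are a hint, and an evoked-potential audiogram would test it.

If the gap survives, report it as an individual difference. Testing age would take several animals across a range of ages on one rig.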